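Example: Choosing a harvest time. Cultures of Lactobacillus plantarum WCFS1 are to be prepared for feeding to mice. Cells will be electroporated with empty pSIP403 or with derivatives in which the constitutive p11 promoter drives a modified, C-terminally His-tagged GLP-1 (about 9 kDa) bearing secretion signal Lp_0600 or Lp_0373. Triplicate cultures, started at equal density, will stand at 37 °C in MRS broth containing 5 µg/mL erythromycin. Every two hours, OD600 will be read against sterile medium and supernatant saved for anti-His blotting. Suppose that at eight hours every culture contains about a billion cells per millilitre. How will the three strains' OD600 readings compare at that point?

I know that OD600 mostly reflects how many cells are present and how much light each scatters. The counts are equal here, and all three strains share a host, plasmid backbone and medium. A secreted 9 kDa peptide contributes essentially nothing at 600 nm.

If I imagine predicting equal readings and being wrong, despite good blanks and convincing blots, I work back to the assumption that each cell scatters alike. Continuous secretion might stress the envelope, making the producers swell, elongate or clump. Neither the blank nor the blot would show that, and doses set by OD would then contain different numbers of cells.

How likely is that here? To shift the readings by roughly 20 to 30%, I would need a substantial change in size or aggregation across much of the population. These constructs export a small peptide using the host's own signal sequences, and GLP-1 has no evident means of disrupting wall synthesis or division. It also has no anchor to accumulate on the surface. Any burden would more probably appear as slower growth, which the equal counts already account for. A quick look under phase contrast would reveal gross deformation, but I have little reason to expect it.

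I therefore expect all three strains to give about the same OD600 at eight hours, within ordinary culture-to-culture scatter. As a rough estimate, that will be between 1 and 3, depending on the instrument, after diluting into its linear range and correcting back. I would then let the blots guide the harvest time.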